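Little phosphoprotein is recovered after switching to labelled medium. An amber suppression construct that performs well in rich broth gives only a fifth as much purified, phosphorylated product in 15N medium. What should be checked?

The likeliest explanation is that the cells express and suppress poorly in minimal medium, although misincorporation or phosphate loss can also contribute. First compare rich and minimal cultures, loading equal cell amounts as total and soluble fractions on SDS-PAGE, and run the purified products on Phos-tag with a phosphatase-treated control.

- If growth or overall expression is poor, check the host. The serB deletion commonly used for phosphoserine encoding makes cells serine auxotrophs. Add serine or, to avoid diluting the label, about 1 to 2 g/L of 15N algal hydrolysate. Check trace metals, aeration and pH too.
- If truncated product dominates, or a wild-type control expresses well, suppression is limiting. Use fresh transformants, maintain both antibiotics and try gentler induction. An RF1-deficient host such as B95 reduces truncation but grows more slowly.
- If full-length protein is plentiful but unmodified, use intact mass to distinguish dephosphorylation from misincorporation, allowing for the label. For the former, harvest earlier, keep phosphate plentiful and lyse with phosphatase inhibitors. For the latter, check the synthetase plasmid, any required amino acid supplement and the growth method below.
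- If the protein is in the pellet, induce at 18 to 22 °C, preferably in an RF1-containing host.

Optimise in unlabelled 50 mL cultures before spending more isotope. Should yields stay low in an RF1-containing host, grow in rich broth, transfer to a quarter to half the volume of labelled medium and allow an hour before inducing, or use a complete 15N rich medium.

Avoid that dense transfer without RF1, because near-cognate tRNAs can fill the amber site with ordinary amino acids, giving good yields of mostly unphosphorylated protein. Instead, grow directly in complete 15N medium, induce at OD600 0.6 to 0.8 and express warm. Sites may differ, so compare 25, 30 and 37 °C by Phos-tag, choosing by phosphorylated fraction before yield.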